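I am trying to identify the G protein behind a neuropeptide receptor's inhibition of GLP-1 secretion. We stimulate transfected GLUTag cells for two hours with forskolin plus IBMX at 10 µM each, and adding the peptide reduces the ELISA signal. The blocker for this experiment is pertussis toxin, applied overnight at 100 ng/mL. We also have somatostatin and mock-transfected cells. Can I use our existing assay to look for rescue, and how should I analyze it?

Yes, keep your existing assay. Forskolin/IBMX becomes a problem in GLUTag cells when the blocker is the Gq inhibitor YM-254890, which suppresses that response on its own and makes 300 nM PMA the better starting stimulus. Your blocker is pertussis toxin, which spares forskolin/IBMX-evoked secretion in control cells, so an ordinary rescue experiment is appropriate.

1. Divide receptor-transfected and mock-transfected cultures into matched sets. Treat one overnight with 100 ng/mL toxin and the other with vehicle.

2. The next day, wash the cells and give each set four conditions: buffer, forskolin/IBMX, forskolin/IBMX with your peptide, and forskolin/IBMX with 1 µM somatostatin. Collect supernatants after two hours and assay GLP-1. Keep secretion as the endpoint, since second messengers can move in a different direction from release.

3. Review the routine controls. Stimulation should be clear and similar in mock cells with and without toxin. Somatostatin should inhibit in vehicle, and the toxin should relieve that inhibition. If it fails to, you have not established Gi/o blockade. The mock cells will also show whether the peptide acts without your introduced receptor.

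4. Within each pretreatment, calculate the peptide effect as 100 × (stimulated secretion with peptide / stimulated secretion without peptide − 1). Negative values indicate inhibition.

5. Repeat with independent cultures and compare the vehicle and toxin effects, treating each experiment as one replicate. Plot the raw concentrations beside the percentages.

If the toxin moves the peptide effect toward zero, conclude that Gi/o contributes to the inhibition. A partial shift may reflect incomplete blockade or an additional pathway, and the somatostatin wells will help you distinguish them. If the peptide inhibits just as strongly while somatostatin's action is blocked, the result argues against toxin-sensitive Gi/o proteins.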